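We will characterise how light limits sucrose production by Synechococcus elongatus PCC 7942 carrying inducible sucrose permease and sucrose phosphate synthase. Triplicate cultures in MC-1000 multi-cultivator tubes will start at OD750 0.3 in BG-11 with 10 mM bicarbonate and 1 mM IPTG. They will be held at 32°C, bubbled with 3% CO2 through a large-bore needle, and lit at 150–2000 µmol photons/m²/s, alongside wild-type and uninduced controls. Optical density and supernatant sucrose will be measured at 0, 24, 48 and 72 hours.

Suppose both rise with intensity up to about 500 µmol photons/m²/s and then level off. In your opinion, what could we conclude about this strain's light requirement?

Let's ask what else could run short as we turn up the light. The 10 mM bicarbonate covers only about 0.25 g/L of biomass, so most carbon must come from the gas. Although 3% CO2 sounds generous, a large-bore needle makes big bubbles with little surface area, and they leave a short tube quickly.

Is that enough to matter? We have about 0.9 mM dissolved CO2 at equilibrium, so a rough transfer coefficient of 2–10 per hour delivers at most 2–9 mM carbon per hour. A dense, bright culture making biomass and sucrose could demand roughly 2–4 mM per hour. These ranges overlap, so carbon delivery could flatten both curves. Saturation of photosynthesis near 500 is also plausible, and our controls cannot cleanly separate the two because they share the same bubbling.

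We can therefore conclude that light limits production below about 500 µmol photons/m²/s in this setup, but we cannot yet call that the strain's light requirement. We should repeat 500, 1000 and 2000 with a fine sparger or more CO2, keeping pH matched and comparing early rates, before shading and nutrient depletion build up. If the plateau rises, carbon supply set it. If it stays, light saturation becomes the likely explanation.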